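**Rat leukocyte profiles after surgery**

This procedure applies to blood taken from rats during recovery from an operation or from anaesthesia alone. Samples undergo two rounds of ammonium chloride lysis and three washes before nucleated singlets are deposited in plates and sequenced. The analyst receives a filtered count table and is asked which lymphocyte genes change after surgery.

1. Average log(counts per million + 1) across the annotated adult rat alpha- and beta-globins for every well, because surviving red cells can slip through alongside nucleated cells.
2. Plot these scores and divide them at any valleys, because co-sorted cells can create tiers. Limited mouse evidence suggests around 40% of wells may be positive, some strongly, so establish your own rate.
3. Keep recognisable lymphocytes with adequate non-globin coverage, because treating positives as outliers wastes many cells.
4. Include tier, or the uncut score, as a covariate, because reads lost to globin can mimic expression changes.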